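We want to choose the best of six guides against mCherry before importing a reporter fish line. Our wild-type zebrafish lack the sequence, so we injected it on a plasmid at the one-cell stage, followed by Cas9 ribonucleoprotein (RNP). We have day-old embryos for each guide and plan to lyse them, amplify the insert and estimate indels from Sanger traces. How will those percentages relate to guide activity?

Follow the injected molecules. Of N amplifiable plasmids, a fraction f reaches nuclei, where a proportion e acquires indels. The others remain cytoplasmic, apparently largely unedited. PCR copies both pools, so:

observed editing = fNe / N = f × e.

A small f can therefore bury a good guide in trace noise. Since f is unknown, you cannot divide it out, and washing embryos cannot change it. You must raise it by isolating nuclei.

Homogenize 20 dechorionated, washed embryos at 24 hours in 20 µL of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Spin for 8 minutes at 10,000 × g and 4°C. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin cold for 8 minutes at 5,000 × g. Repeat the cushion, digest the pellet with proteinase K, heat-inactivate and amplify.

To make e measurable, inject about 3 fmol of RNP, twice the genomic dose. Evidence for this model is limited, so check that nuclei show more editing than the first supernatant.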